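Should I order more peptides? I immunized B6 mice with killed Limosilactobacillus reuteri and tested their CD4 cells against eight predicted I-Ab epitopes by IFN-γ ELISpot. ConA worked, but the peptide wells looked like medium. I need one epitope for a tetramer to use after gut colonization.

Retest those eight first. Bacterial priming can leave cells for a usable epitope too rare to detect. Expand them by immunizing with each peptide (100 µg subcutaneously, with 25 µg LPS in incomplete Freund's adjuvant). On day 12, recall CD4 cells, with irradiated naive splenocytes, against peptide and separately against whole killed bacteria, which tests natural processing. Subtract no-antigen counts and require both responses to exceed those of adjuvant-only mice. Evidence across species is lacking, so confirm any resulting tetramer in colonized versus sham-treated animals.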